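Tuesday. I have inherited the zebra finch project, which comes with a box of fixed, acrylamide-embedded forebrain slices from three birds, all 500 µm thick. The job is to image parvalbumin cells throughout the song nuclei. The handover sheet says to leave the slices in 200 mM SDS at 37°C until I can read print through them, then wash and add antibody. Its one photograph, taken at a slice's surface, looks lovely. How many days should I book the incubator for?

I should try one, two and three days, and let staining depth decide. Similar mouse slices label best after one or two, and labeling gets shallower by three, probably from damaged epitopes. Legible print and a lovely surface would hide that. Labs disagree here, so my finches need their own check.

I'll stain each bird's slices for 20 hours, keep the microscope settings fixed, and plot mean intensity inside cells minus outside against depth. I want the deepest half-maximum point among bright slices, since losing epitopes spares antibody and can imitate good penetration.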